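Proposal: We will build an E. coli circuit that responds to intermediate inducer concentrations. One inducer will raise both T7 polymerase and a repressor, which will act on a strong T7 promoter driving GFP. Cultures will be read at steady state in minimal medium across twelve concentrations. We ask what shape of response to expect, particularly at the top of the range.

Review: The upper end relies on something staying off while its activator becomes more abundant. Suppression is seldom total, and abundance magnifies what remains. Yeast workers meet this when a supposedly dead enzyme inhibits growth once overexpressed, probably through slight residual catalysis. Here the repressed promoter is the disabled component and polymerase supplies the abundance. A conventional model will predict too little fluorescence at high induction, and you might blame the discrepancy on a faulty construct.

If repression is strong enough to produce a peak, expect output to fall and then climb again as polymerase keeps rising. These promoters have a leak that further repressor does not suppress. It equals an operator-specific coefficient, δ, times drive, x, which is polymerase level divided by the core's activation constant.

Please first control the two proteins separately. Titrate polymerase to fit activation, leaving the exponent free. At fixed drive, titrate repressor to a plateau, confirming that repressor is still increasing, and take δ = (floor − background)/x. Add δx outside the competitive-binding fraction, so that it keeps growing after activation saturates. Use those same parameters to choose a core whose rebound is acceptably small.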